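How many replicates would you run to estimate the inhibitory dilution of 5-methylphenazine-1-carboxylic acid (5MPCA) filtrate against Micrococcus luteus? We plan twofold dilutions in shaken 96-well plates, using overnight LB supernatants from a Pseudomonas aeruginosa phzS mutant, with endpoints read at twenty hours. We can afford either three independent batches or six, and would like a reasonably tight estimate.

Every batch would rest on the same premise, that an interrupted pathway stockpiles its intermediate. That needn't happen, and replication can't expose an error that all the replicates share.

Your mutant's medium may contain very little 5MPCA. The reason is unknown and experience varies among labs, but six batches could give you a precise endpoint for unrelated Pseudomonas secretions. Check one by LC-MS for m/z 239.0815 before committing.

If it's lacking, change to E. coli K-12 expressing phzA-G, phzM and phzS with a late frameshift, at nucleotide 998. Start with three independent overnights at 30 °C, keeping plasmid selection if Micrococcus tolerates it, and confirm 5MPCA in each. Just before plating, add 5 mM dithiothreitol to strengthen activity, treating control filtrates alike and testing it alone. Begin undiluted, and add batches if those three endpoints disagree.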